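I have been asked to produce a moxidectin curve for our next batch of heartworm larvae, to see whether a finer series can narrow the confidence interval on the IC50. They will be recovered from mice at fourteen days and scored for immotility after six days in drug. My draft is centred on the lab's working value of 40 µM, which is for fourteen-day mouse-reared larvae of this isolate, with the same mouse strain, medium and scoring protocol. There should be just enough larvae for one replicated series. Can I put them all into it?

The first thing I need to settle is where that working value comes from. If it belonged to cultured larvae, I could not centre on it. Larvae grown in mice are over a hundred times less sensitive to moxidectin paralysis than cultured ones of equal age, and I could lose the batch to doses that do nothing. In that case I would first try a few from each source at up to about 300 times the cultured IC50.

But the 40 µM is already a value for mouse-reared larvae. The drug, isolate, age, host and protocol all match mine. Whatever difference rearing makes is already included in the number, and multiplying it again would send me to millimolar concentrations that I could not keep dissolved. A comparison with cultured larvae would cost me replicates without improving my choice of doses.

That leaves an ordinary dose-response experiment.

1. I will prepare 10, 20, 30, 40, 60, 80 and 100 µM, which puts several points on each side of the expected midpoint.
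2. I will hold the solvent concentration constant and include a matching vehicle control.
3. I will inspect the upper doses in warm medium and leave out any that precipitate. A 160 µM point would help to define the top of the curve, so I will add it if it stays in solution.
4. I will distribute the larvae randomly among replicate wells, mixing those from different mice across the doses.
5. On day six I will score immotility by the existing criteria, with the dose labels hidden, and confirm that the controls are active.
6. I will fit the fraction immotile against log concentration and report the IC50 with its confidence interval.

The draft stands. The whole batch goes into the series centred on 40 µM.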